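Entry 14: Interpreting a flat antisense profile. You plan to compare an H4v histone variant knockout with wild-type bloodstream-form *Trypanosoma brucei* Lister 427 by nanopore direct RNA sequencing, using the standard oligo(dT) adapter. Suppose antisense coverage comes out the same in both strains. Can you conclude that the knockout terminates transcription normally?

Calling termination normal could clear an affected mutant. In these cells, H4v loss nearly doubles antisense across transcription units in rRNA-depleted libraries, while poly(A)-selected libraries miss the rise. Your adapter also selects poly(A) tails, so your run could share that blind spot. Depletion has its own, missing the termination-site peaks that follow loss of DNA base J.

Split each RNA sample between stranded poly(A)-selected and rRNA-depleted libraries. Within each type, divide mutant antisense reads per million by wild type along the genome. If both stay flat, report "no detectable antisense change."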